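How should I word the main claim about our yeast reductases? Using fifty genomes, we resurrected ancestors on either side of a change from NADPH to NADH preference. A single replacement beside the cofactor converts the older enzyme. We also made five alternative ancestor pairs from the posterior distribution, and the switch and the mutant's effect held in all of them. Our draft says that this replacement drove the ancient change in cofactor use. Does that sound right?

For now, say: "The replacement is sufficient to switch cofactor preference in these backgrounds, and its timing depends on current sampling."

Your alternatives show that the phenotypes tolerate reconstruction uncertainty, but they all come from the same fifty genomes. If several sampled yeasts evolved the residue independently, every pair could assign it too early. The ancient switch could be entirely real and still have been caused by another, even weaker, replacement.

To support "drove," fill in the tree. Pull all usable homologs, transcriptomes included, concentrating on early-diverging species inside each descendant group and on close outgroups. Reconstruct the tree and both nodes, then see which replacements now fall between them and with what posterior support. If early-diverging yeasts retain the old residue and yours appears in scattered younger clades, it probably came later. There is no established minimum sample, so check that the answer stabilizes across growing subsets.

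Finally, test the resulting candidates, alone and together, in the rebuilt older enzyme. If yours stays on the branch and still switches preference, call it the likely historical cause.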